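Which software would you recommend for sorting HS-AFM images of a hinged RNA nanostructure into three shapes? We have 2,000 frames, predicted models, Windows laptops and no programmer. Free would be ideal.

I'd use BioAFMviewer with Fiji. Both are free, run on Windows and need no programming.

In BioAFMviewer, simulate images of your three models, starting with a 2 to 5 nm tip radius, to check that their hinge angles are distinguishable. Then measure your molecules with Fiji's angle tool and sort them in a spreadsheet, using cutoffs from the simulations. At one molecule per frame, allow a day or two.

NanoLocz, also free, is useful for opening and levelling raw files, or tracking many particles. If the shapes differ in more than angle, try BioAFMviewer's automatic fitting, though it depends more on your predictions being right.

Have two people score the same 100 frames first, keep an "unclear" category, and plot the angle histogram, since a flexible hinge may give one continuous spread.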